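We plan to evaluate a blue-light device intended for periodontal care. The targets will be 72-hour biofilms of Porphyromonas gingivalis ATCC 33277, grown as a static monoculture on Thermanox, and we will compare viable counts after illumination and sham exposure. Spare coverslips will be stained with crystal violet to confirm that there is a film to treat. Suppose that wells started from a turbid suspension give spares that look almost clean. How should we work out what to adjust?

Begin with what produces the reading. Cells enter the well, some attach and grow, feeding removes much of what is suspended, and rinsing removes what is loose. Crystal violet then colors the remaining biomass, alive or dead, and adds some background on the plastic. The useful quantity is therefore:

B = stain from a seeded coverslip − stain from a medium-only coverslip.

B describes what stayed attached. To conclude from a low B that too few cells went in, we must assume that B rises with the inoculum. That assumption is unsafe for this strain alone on Thermanox, where a larger inoculum can lower biofilm formation or block it altogether. One low reading thus cannot tell us which way to move. We need a second density, and the natural choice is a final A600 of 0.01, which produces clear staining within three days. The steps follow from making density the only difference.

1. Use a single 48-hour culture, washed once in PBS, so that both groups share a history.

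2. Seed replicate coverslips at 0.01 and at the current density in pre-reduced brain heart infusion with hemin and menadione. Include a coverslip with medium alone.

3. Incubate anaerobically for 72 hours, the age at which the light will be applied.

4. Replace about three-quarters of the medium daily and finish with one gentle PBS rinse, treating every well alike, because handling affects what remains.

5. Stain the coverslips together and compare B between the groups.

If B is clearly smaller for the turbid start, the effect is present in our setup. Its cause is unknown, but no step in this argument relies on a cause, since we are choosing by the biomass available on treatment day. Given that result, we try 0.01 first for growing both the illuminated and the sham coverslips.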